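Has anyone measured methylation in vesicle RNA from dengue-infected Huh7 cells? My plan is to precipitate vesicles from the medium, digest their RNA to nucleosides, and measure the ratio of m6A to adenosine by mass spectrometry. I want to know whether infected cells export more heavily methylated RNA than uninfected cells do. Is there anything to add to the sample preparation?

**Best answer:** Deal with viral RNA first. It can come down in the pellet, and once everything is nucleosides you cannot tell whose adenosine you measured.

With at least one West Nile strain in A549 medium, heat alone leaves traces of viral RNA despite removing detectable infectivity. Heating with RNase A makes the pellet negative by endpoint RT-PCR, leaving host RNA in an unknown yield. That has not been shown for dengue or Huh7 cells, so pilot it.

Add RNase A at 1 U/mL to two halves of a clarified infected harvest. Give one 30 minutes at 56°C and hold the other, which stays infectious, at 37°C. Spin both, precipitate with ExoQuick-TC, and add spike-in RNA at lysis. Run spike-normalised RT-qPCR for dengue RNA and three host vesicle RNAs. Relax containment only after plaque assay confirms inactivation.

Persistent viral RNA, or steep or patchy host losses, would make a gradient or antibody capture worth trying. If dengue RNA appears only without heating and host levels agree, treat all cultures this way and send only virus-negative RNA for mass spectrometry.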